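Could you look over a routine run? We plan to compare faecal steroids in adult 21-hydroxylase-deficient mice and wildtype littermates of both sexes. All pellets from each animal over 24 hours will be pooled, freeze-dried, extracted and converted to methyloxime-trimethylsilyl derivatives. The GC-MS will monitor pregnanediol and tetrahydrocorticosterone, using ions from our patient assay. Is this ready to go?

The daily steroid rhythm would concern most people, but pooling a whole day covers it. I am less comfortable with letting a method built for one species decide what can be seen in another. Animals differ in how far they remodel a molecule before excreting it, and selective acquisition leaves little record of unexpected forms.

In your mutants the surplus is progesterone, which mice hydroxylate heavily. Much of it could bypass your chosen ions, leading you to judge faeces uninformative.

In urine, the proven marker for both sexes is tetrahydroprogesterone plus three hydroxyls, tentatively at 6, 11 and 16, which human pathways would not lead you to expect. Urinary tetrahydrocorticosterone falls in mutant females but cannot be detected even in wildtype males. This comes from one line, and biliary excretion and gut bacteria may change the picture, so for faeces it is only a suspicion.

Before the main run, acquire full scans of paired urine and faeces from known genotypes, keeping the sexes apart. Search at the calculated m/z values of 683, 652 and 562, and examine other mutant-enriched peaks too. Rule out tetrahydrocortisol by full spectrum and retention index, and then build your ion list from whichever faecal peaks separate the genotypes.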